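A dark spot on an antibody blot for DNA:RNA hybrids invites the conclusion that hybrids are plentiful. The antibody also binds double-stranded RNA, however, so only signal removed by a hybrid-specific enzyme should be counted.

Nitrite can likewise exaggerate early benzene breakdown in dilute, nitrate-fed cultures. It appears before any benzene is used, probably because other microbes consume additives in the medium, so benzene itself must be measured. Both signals have a second source.

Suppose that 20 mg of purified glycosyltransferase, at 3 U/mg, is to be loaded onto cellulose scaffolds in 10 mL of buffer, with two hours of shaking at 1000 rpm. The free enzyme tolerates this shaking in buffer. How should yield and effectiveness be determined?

Binding must be inferred from some change in the liquid, and a change with two causes will overstate it. Lost activity, like the spot or the nitrite, is such a change. Agitation with scaffolds can inactivate unbound enzyme, even one that tolerates shaking alone, roughly doubling apparent yield and halving apparent effectiveness.

Both numbers should therefore rest on protein. Assay it before loading and in the combined supernatant and rinses, blank with scaffold-shaken buffer, and check for precipitate. Then assay the rinsed scaffolds' activity.

If 15 mg remained, 5 mg would be bound, worth 15 U. Were the liquid to retain only 30 U, activity alone would suggest that 30 U had bound. With scaffolds showing 6 U, the figures to report would be a yield of 5/20, or 25%, and an effectiveness of 6/15, or 40%.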